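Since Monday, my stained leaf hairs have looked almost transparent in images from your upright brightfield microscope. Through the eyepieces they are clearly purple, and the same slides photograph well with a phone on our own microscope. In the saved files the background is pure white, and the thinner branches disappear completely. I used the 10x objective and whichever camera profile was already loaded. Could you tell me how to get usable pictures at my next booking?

Your images are most likely overexposed. A pure white background with missing thin branches suggests that the camera is saturating, and the loaded profile may have carried over someone else's settings for a dim sample. Since the hairs look purple through the eyepieces, there is no need to restain.

At your next booking, allow ten minutes for the following:

1. Focus on a hair at 10x and set up Köhler illumination, with the condenser in its brightfield position and its aperture about 70% open.
2. Load the default colour brightfield profile. Turn off auto exposure and automatic contrast, set gain to its minimum and gamma to 1, and reset the display to its full range.
3. Move to an empty area of the slide and open the live histogram. Shorten the exposure until the background is about 80% of maximum, or roughly 200 on an 8-bit scale. If even the shortest exposure is too bright, dim the lamp or add a neutral density filter.
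4. White balance on that empty area, then check that no colour channel reaches the maximum. The background should be light grey.
5. Photograph a hair with thin branches, save it as a TIFF and open it in Fiji to check it before continuing.
6. Save the profile under your own name, note the lamp setting, and keep both the same for slides you want to compare.

It is also worth checking the background values in one of your original files. If they sit at the maximum (255 for 8-bit), the lost detail is unrecoverable and those images need retaking. If they are lower, or only the exported copy is white, the display or export contrast was responsible, and you can export again at full range.

If the picture still washes out at a sensible exposure, turn off any stored shading correction and contact us so we can check the camera. Meanwhile, your phone setup will do, with a stage micrometer photographed for scale.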